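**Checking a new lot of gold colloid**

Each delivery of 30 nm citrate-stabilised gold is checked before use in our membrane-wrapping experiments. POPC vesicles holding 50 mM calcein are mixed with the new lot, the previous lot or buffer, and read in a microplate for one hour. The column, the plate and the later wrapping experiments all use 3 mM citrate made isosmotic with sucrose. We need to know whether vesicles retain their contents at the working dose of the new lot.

The osmolyte here is sucrose at every stage, so the gold never meets added NaCl. Where calcein is balanced with about 100 mM NaCl, citrate-stabilised gold and salt can together cause leakage that neither causes separately. A flat saline blank hides that dependence, and a repeat with a non-ionic osmolyte is needed. Our medium already excludes that joint effect, so the ordinary comparison against buffer is sufficient.

1. **Remove free calcein on the column.** Dye left outside raises the background and makes slight release harder to detect.
2. **Fill replicate wells from one vesicle batch.** Differences in loading or age could otherwise be mistaken for differences between gold lots.
3. **Add each lot at the working particle-to-lipid ratio.** Give the blanks an equal volume of buffer, so that all wells are diluted alike.
4. **Read all wells on the same schedule.** The blank then tracks spontaneous leakage and bleaching throughout the hour.
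5. **Read free calcein with and without gold.** Quenching can be negligible, but an appreciable loss of signal could conceal release.
6. **Lyse the vesicles with Triton.** This supplies the full-release signal, FTriton. For a sample reading F and its time-matched blank, percentage release is 100 × (F − Fblank)/(FTriton − Fblank).
7. **Pass the lot if release is indistinguishable from the blank.** Negligible leakage is expected in this medium. If only the new lot causes reproducible release, set it aside and investigate it. If both lots do, check the vesicles and shared reagents first.
8. **Log the lot, dose, lipid and medium.** The result applies to those conditions. A pass establishes dye retention, while binding and wrapping are assessed later by electron microscopy, because particles of this size can become partly wrapped without causing a leak.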